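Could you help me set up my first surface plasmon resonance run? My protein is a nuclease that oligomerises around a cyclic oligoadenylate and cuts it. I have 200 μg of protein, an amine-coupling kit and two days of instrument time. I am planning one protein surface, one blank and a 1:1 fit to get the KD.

Use several protein densities. In the cA4-cleaving nuclease CalpL, dense coupling lets neighbours assemble and cut the ligand, so binding looks about 50-fold weaker. That is not established for other enzymes, but yours assembles to cleave, so make a density series your default.

Couple separate surfaces at twofold dilutions from 1000 to 31.25 nM. On each, measure your ligand and an analogue shown by HPLC to resist cleavage. Plot KD against immobilisation level, diluting further if the native value is still falling. Report its low-density plateau next to the analogue's KD.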